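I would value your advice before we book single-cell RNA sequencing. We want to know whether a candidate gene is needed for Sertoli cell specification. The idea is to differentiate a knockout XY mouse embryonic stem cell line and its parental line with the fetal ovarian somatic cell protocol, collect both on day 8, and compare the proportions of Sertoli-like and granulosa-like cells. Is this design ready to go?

A quick reading could mistake a female-like knockout for sex reversal, or matching samples for proof that the gene is dispensable. Your parental XY cells will also become female-like in this protocol, leaving almost no Sertoli-like cells to lose. More FGF9 will not notably help.

Keep 14 μM CHIR99021 for the first two days after aggregation to induce Nr5a1. On day 4, give each genotype either vehicle or 20 μM of the WNT inhibitor IWR1, with 20 ng/mL BMP4 and 2 ng/mL FGF9. On day 8, compare Amh and Foxl2 within Nr5a1-positive cells and count Nr5a1-high, Sox9-high cells. When annotating clusters, separate out the Pax8-positive lineage, which shares those two markers.

Why would cells with a Y chromosome go female-like? Nobody knows for certain. Weak Sry expression and lingering WNT activation are both candidates, and the response to IWR1 does not decide between them.

Book the sequencing once IWR1 raises double-positive cells and Amh and lowers Foxl2 in your parental line, then judge the knockout under that treatment.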